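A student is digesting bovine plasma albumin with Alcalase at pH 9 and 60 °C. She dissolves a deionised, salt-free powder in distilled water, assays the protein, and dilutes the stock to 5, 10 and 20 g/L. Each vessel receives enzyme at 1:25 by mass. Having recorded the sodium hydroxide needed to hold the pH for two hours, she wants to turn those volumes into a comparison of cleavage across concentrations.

Begin with what enters each vessel. If a stock carries k grams of small solutes per gram of protein, a loading S brings a solute concentration kS. Enzyme dosed at ratio r has concentration rS. Solute per unit of enzyme is therefore k/r, whatever the dilution. This may explain why citrated plasma reads low even when dilute, and why it needs dialysis before loading effects are interpreted.

Her powder is salt-free, however, so k is effectively zero. She can use the series as prepared.

Now follow the base. A protein mass of m grams contains m × h milliequivalents of peptide bonds, where h is the bond content per gram. Each cleavage releases, on average, α titratable protons. Adding V millilitres of base of normality N thus corresponds to V × N / α milliequivalents of broken bonds. Dividing broken bonds by total bonds gives the degree of hydrolysis:

DH (%) = 100 × V × N / (m × α × h).

She should use α = 0.992 and the h for albumin, then plot DH against loading and read any reproducible trend as a concentration effect.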